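Inducible lineage tracing is meant to mark chosen cells only while a drug is given. In mouse mammary glands, however, a system aimed at basal cells can mark luminal cells during pregnancy without any drug, probably through a leaky promoter. This mimics a change of cell type.

Similarly, a tail fused to a protein can block its pairing surface even when mutated to prevent binding, probably because tethering keeps it so concentrated. A specific block then looks like an artifact. Both methods mistake "reduced" for "zero".

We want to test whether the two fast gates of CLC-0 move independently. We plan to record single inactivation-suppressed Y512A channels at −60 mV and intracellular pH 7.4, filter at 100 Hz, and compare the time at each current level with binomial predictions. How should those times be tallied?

This test also depends on something staying off, and any remainder will be read as a different phenomenon.

| Case | Assumed off | False conclusion |
|---|---|---|
| Tracing | Drug-free marking | Cells convert |
| Tail | Mutant binding | The block is nonspecific |
| CLC-0 | Slow gate, which shuts both pores | Excess zero-current time means that fast gates cooperate |

Y512A still closes its slow gate frequently here, and some closures, under 200 ms, blend with fast ones. Use the cleaner C212S, or sort the events by duration:

- Fit the initial slope of the semilogarithmic zero-current dwell distribution to obtain τ₀.
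- Exclude zero-current events longer than 5τ₀, about 50 ms, from both shut time and total time.
- Recalculate the open probability, Po, and compare the occupancies with (1−Po)², 2Po(1−Po) and Po².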